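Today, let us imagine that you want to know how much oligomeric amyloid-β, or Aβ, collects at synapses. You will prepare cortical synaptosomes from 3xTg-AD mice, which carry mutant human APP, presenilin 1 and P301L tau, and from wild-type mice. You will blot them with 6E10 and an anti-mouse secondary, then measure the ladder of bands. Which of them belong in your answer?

You may be tempted to count everything that the wild-type lane lacks. But these animals differ from wild-type in more than their Aβ. Hippocampal lysate from PS19 mice gives a band at about 55 kDa on 6E10 blots, and those mice have human tau without any human APP. That band cannot be human Aβ. Whether it turns up in 3xTg-AD synaptosomes is unsettled, so you should be prepared for it.

What is it? The leading explanation is that 6E10 binds human tau. The other candidate is the mouse's own IgG heavy chain, picked up by your secondary. Perfusion makes that less likely without eliminating it.

So here is the habit to learn. Measure every band individually, and keep anything near 55 kDa out of the Aβ total. You might lose some real Aβ of that size, but you avoid the error whichever explanation is right.

If your question depends on that band, prepare synaptosomes from mice expressing only the same tau variant, matched for age, brain region and extraction. Load equal amounts of experimental, tau-only and wild-type material on two blots. Give one 6E10 and the other none, apply secondary to both, and image them at equal exposure. You can start with 6E10 at 1:500 and anti-mouse HRP at 1:10,000. The tau-only control is workable that way in lysate, though it has not been shown to beat other controls.

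The pair tells you which antibody produces the signal, but it cannot identify tau. If the band survives without 6E10, try depleting IgG and repeat. If it needs 6E10 and appears in the tau-only lane, try tau immunodepletion beside a mock depletion. If every control is blank, you still need an end-specific Aβ antibody, because 6E10 also recognizes APP fragments. Until you have identified the band as Aβ, report your total without it.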